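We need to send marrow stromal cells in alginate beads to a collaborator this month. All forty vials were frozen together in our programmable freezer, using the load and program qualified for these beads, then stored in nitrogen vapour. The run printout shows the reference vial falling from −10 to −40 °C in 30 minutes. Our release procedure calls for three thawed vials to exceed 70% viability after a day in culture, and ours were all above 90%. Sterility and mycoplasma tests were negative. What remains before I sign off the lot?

A hasty review might hold this lot back merely because viability was read after one day, costing you vials and time without good reason. That worry belongs mainly to an untested passive container, where insulation, load and starting temperature determine cooling. Such a container can run much faster than advertised, leaving cells that stain well at first but later stop growing or die.

Your freezer actively controlled the cooling, using a program and load already qualified for these beads. The reference vial also confirms the rate, since 30 °C in 30 minutes is 1 °C/min. You have no unknown cooling curve to investigate, so complete your normal release.

1. Match the run printout to the lot number. Confirm in the routine record review that the program finished without alarms, and file the trace with the batch record.
2. Review the transfer time and storage log against your usual limits, so that the record covers the period from freezing to dispatch.
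3. Enter each tested vial's viability separately, calculated as live cells divided by live plus dead cells, multiplied by 100. State that it was measured after a day in culture. All three meet your criterion.
4. Attach the sterility and mycoplasma reports, check the labels against the inventory, and obtain the usual release signature.
5. Keep the reserve vials your procedure requires, so that any later question can be answered from the same lot.
6. Charge a dry shipper according to its instructions and move the vials into it quickly to avoid warming. Agree on a delivery day when someone can put them straight into nitrogen storage.
7. Send your thawing and culture instructions with the certificate, so that your collaborator handles the beads as you do.

Provided those records are in order, sign off the lot and ship it.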